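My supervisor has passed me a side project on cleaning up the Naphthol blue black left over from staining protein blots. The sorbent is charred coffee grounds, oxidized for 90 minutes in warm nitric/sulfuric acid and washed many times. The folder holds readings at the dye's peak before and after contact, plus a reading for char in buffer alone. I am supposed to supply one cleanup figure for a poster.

Normally I'd subtract the blank and report the percentage drop, but that assumes the leftover dye's spectrum is unchanged. Even well-washed char, oxidized this severely, can leach material that seemingly binds dye and red-shifts it roughly 35 nm, imitating removal. Blanking only cancels the leachate's color.

Whether coffee char does this needs checking, so I'll scan treated solution, char-only liquid and dye alone before giving any figure. If the blank-corrected band keeps its position and shape, and dye spiked into leachate reads normally, I'll calculate. Otherwise, the poster will describe the interference and give no percentage.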